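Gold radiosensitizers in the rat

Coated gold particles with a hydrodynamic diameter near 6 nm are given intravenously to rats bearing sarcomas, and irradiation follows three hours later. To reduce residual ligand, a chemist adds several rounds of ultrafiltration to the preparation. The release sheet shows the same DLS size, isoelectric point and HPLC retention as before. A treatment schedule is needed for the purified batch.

A DLS reading arises from scattered light, weighted by the sixth power of diameter. Large particles dominate, so filtration can remove small ones with little visible effect. Isoelectric point and retention largely report surface properties. All three can therefore agree despite a 1–2 nm shift, potentially enough to slow excretion near the 6–8 nm renal limit.

Taylor dispersion with ICP-MS follows gold mass instead. Analyze both batches, separating fragments by fitting a Gaussian sum. Obtain D = r²t/(24σ²), where r is capillary radius, t mean elution time and σ² temporal variance. Convert to diameter with kT/(3πηD), using thermal energy kT and viscosity η.

The schedule itself must come from rats, even if diameters agree, since support for this reasoning is limited and comes from mice. Administer the treatment dose and measure gold at 1, 3, 4 and 24 hours and 7 days, with three or more animals per batch and time. Include blood, tumor, kidney, liver, spleen and tissues in the beam. Select a time combining sustained tumor gold with depleted blood and surroundings. Increased liver gold calls for enzymes and histology.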